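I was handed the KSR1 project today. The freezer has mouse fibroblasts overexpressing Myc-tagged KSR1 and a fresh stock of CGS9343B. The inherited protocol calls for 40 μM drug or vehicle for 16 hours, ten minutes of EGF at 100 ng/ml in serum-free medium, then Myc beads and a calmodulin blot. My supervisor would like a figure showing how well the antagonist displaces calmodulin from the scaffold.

A quick two-lane figure could tell us that the drug strengthens binding, and that would be the wrong reading. EGF quickly strips calmodulin from KSR1. CGS9343B stops that from happening but does not alter the resting complex. I should be ready for a darker band with drug simply because the control has lost its calmodulin.

I need a buffer that preserves binding, so I will begin by comparing 1 mM calcium against 1 mM EGTA throughout lysis and washing. Chelation should empty the calmodulin lanes, which would conceal any drug effect.

Next comes the part everything depends on, which is EGF alone for 0, 1, 5 and 10 minutes. That tells me which way binding moves in our cells and when it has finished moving. Using that time, I will run resting vehicle, stimulated vehicle, resting drug and stimulated drug on at least three separate occasions. Could the proteins just reunite in the tube? I cannot assume so, as this difference can outlast hours of precipitation with calcium present.

For the figure, R will be calmodulin over precipitated KSR1, scaled so that resting vehicle equals 1. I will plot R(stimulated) − R(resting) for each treatment. Values near −1 for vehicle and 0 for drug, with matching resting values, would mean that release was prevented.

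Sixteen hours is a long exposure, so I must check viability, protein abundance and resting MEK and ERK binding. I also need receptor phosphorylation, because cells that never sensed EGF would keep their complex too. Then I will follow KSR1 and active ERK in membrane and cytoplasmic fractions, expecting any loss mainly at the membrane.

None of this proves direct stabilization. Support for the pattern is narrow, and the signaling effect may vanish at normal KSR1 levels. I will test endogenous expression and a chemically unrelated antagonist before claiming more.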